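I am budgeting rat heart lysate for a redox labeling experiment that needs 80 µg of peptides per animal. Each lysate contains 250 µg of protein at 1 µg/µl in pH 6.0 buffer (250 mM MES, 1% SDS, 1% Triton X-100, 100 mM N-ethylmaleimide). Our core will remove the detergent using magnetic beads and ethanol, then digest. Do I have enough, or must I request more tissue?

A quick estimate based on charge repulsion at pH 6.0 would write off most of your protein and demand tissue you probably don't need. This cleanup, SP3, should capture roughly 90% or more from your buffer, N-ethylmaleimide included, with no pH adjustment. Combine 200 µl of sheared lysate with 40 µl of carboxylate beads (50 µg/µl), then 400 µl of absolute ethanol. Allowing for washing, digestion and elution, budget about half the input as peptides, or 100 µg. That covers your requirement, but confirm unbound protein and peptide yield on spare lysate first.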